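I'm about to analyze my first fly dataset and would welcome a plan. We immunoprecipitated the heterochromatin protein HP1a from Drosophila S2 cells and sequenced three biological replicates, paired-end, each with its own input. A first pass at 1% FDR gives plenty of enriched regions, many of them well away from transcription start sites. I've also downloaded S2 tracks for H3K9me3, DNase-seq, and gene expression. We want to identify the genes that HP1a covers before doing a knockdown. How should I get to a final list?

The standard analysis against input is right for this experiment. The one thing I considered adding was an accessibility filter. With transcription factors and co-activators that occupy open DNA, a sizable share of significant peaks can fall outside DNase-sensitive regions. Those are mainly distal and seldom validate, so they are best set aside. But you are mapping a heterochromatin protein, for which inaccessible DNA is a normal home. The filter would remove much of your real signal.

Here is what I would do.

1. Align the reads, remove duplicates, and exclude blacklisted regions. Decide how to handle reads that map to several places, and treat ChIP and input alike, since much HP1a territory is repetitive.

2. Call enrichment for each replicate against its own input using a broad-domain setting. Your 1% threshold is reasonable.

3. Check that the replicates agree, then keep domains supported by at least two of the three, whatever their DNase signal.

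4. Compare the domains with H3K9me3. Expect substantial agreement, especially near centromeres and on the fourth chromosome. If that is missing, examine the antibody and chromatin preparation before continuing.

5. Pick about a dozen domains at random, design primers that amplify unique sequence, and run qPCR on two fresh ChIPs. Normalize each target to input and divide by the mean of two negative control regions. Twofold or more is a workable criterion for binding.

6. List the genes overlapping the retained domains, recording the fraction of each gene covered and its expression. Mark poorly mappable genes as undetermined.

7. When the knockdown is ready, repeat the ChIP-qPCR at several domains. Signal should fall, which tests specificity in a way that simply reusing the antibody on untreated cells cannot.

You can show the DNase track alongside the results as a description of the chromatin, but it should play no part in deciding which domains stay.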